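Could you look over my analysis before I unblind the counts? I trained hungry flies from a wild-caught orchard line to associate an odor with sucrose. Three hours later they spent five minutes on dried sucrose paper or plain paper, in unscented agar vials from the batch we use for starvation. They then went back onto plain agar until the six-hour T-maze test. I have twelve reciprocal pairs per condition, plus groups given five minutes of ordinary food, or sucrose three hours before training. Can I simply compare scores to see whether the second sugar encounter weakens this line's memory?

Yes, make the ordinary comparison and read it at face value. This kind of experiment can mislead when the extra sucrose is offered in T-maze tubes or together with a novel odor, because a memory that sugar could otherwise weaken then stays intact. Your flies met the sugar in unscented vials like their starvation housing. That is the appropriate setting, so nothing needs repeating on that account.

1. While still blinded, convert each test to a performance index, (R − U)/(R + U), where R is the count at the rewarded odor and U is the count at the other odor.
2. Average the two indices in each reciprocal pair. This cancels odor bias and gives you twelve values per condition, which meets the usual target of at least ten. Individual flies are not your replicates.
3. Unblind, plot every value, and confirm that the plain-paper group scores clearly above zero. Those flies show how much memory survives time and handling.
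4. Compare the four conditions by one-way analysis of variance, if the spread and residuals look reasonable. Follow with Dunnett's comparisons against plain paper, reporting each difference with its confidence interval.
5. Inspect the two feeding controls. Neither ordinary food nor sucrose before training should depress the score. If they do, reduced hunger remains a possible explanation.

A drop confined to the flies given sucrose after training supports the conclusion that meeting the reward again reduced memory expression. It does not show that the memory was erased.

If there is no drop and the interval is narrow, report that this line showed little or no sensitivity under your conditions. A wide interval leaves the question open. To claim that the orchard line differs from a standard laboratory strain, you would need to run the two side by side.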